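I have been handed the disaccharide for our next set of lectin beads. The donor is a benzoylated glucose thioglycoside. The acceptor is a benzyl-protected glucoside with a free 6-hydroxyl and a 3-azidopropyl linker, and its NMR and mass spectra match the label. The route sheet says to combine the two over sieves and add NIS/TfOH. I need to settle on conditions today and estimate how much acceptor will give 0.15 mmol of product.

Is there any reason to keep these partners apart during activation? There would be if the acceptor carried a thioester, such as an S-acetyl linker. The promoter probably attacks that sulfur as well as the donor's, and a premixed reaction can then give very little. In that case I would activate the donor first and add the acceptor afterward.

This linker ends in an azide, however. The acceptor contains no sulfur, and azides and benzyl ethers routinely tolerate NIS/TfOH. I will follow the route sheet.

I will stir the acceptor with 1.2 equivalents of donor in dry dichloromethane over activated 4 Å sieves, cool the mixture, and add a slight excess of NIS over donor, followed by catalytic TfOH. When TLC shows completion, I will neutralize, filter, wash with thiosulfate, and purify, then confirm the product by mass and NMR.

For a primary alcohol, 70–80% is a reasonable expectation. Taking the lower figure, I need 0.15 ÷ 0.70, which rounds up to 0.22 mmol of acceptor.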